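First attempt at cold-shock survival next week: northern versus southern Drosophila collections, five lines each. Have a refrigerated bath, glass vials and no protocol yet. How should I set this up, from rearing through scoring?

Use a single exposure at 0°C and score survival 24 hours later, choosing the duration from a pilot. I'm assuming D. melanogaster, as hardier species need harsher conditions.

Rear all ten lines together at 25°C on a 12:12 light cycle, with the same food and about 50 eggs per vial, ideally for two generations. Egg to test age takes about two weeks, so if matched cultures aren't already going, start them now and use next week for the pilot. Collect adults over one day, sort by sex into groups of 15 to 20, and test at five days old. Allow at least two days after CO2, which affects cold tolerance.

For the pilot, expose a couple of lines from each region for 4, 8, 12, 16 and 24 hours, and pick the time giving about 50% survival overall. If you specifically want acute shock injury, or a shorter day, try one to two hours at temperatures from minus 2 to minus 6°C instead, though small temperature errors matter more there. Use glycol coolant either way.

Tip flies without anaesthetic into dry, empty glass vials, since condensation traps and kills them. Push the plugs down so the flies stay below the coolant level, seal the tops, and immerse in a weighted rack with a thermocouple in a dummy vial. Go straight from rearing temperature to the bath, because even brief mild chilling hardens flies. Aim for six vials per line and sex, spread over three days, with every line in every run at the same time of day. Include an unchilled vial per line as a handling control.

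Afterwards, transfer the flies to food at 25°C, laying the vials on their sides so comatose flies don't stick. Score blind, counting those that can stand and walk as alive. Fit a binomial mixed model with region and sex fixed, and line, run and vial random. Your replication for the regional comparison is five lines each, so plot the individual line means too.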